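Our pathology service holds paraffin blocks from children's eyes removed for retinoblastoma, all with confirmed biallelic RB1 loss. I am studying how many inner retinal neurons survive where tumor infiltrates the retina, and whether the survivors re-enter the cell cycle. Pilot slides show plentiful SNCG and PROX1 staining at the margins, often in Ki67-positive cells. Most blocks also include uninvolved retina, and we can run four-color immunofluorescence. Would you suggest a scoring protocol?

Build the protocol around excluding tumor cells one by one. Human retinoblastoma cells resemble cone precursors and can express ganglion and horizontal markers, so infiltrating tumor could pass for surviving, dividing neurons. At a mixed margin, an adjacent tumor stain cannot separate them, and a second neuronal marker may be shared too.

Give every scored slide a nuclear counterstain, Ki67, either SNCG or PROX1, and a cone-lineage antibody. Try RXRγ, CRX or OTX2, keeping one that labels the tumor but spares these neurons in uninvolved retina. RXRγ can label genuine ganglion cells.

Use optical sections to assign each signal to its nucleus. Your candidate survivors are positive for the neuronal marker and negative for the cone marker. Report their number per length of retina and the proportion with Ki67, checking cycling candidates with a VSX2 panel. Divide double-positive cells by all neuronal-marker-positive cells to measure contamination, and test RBPMS or LHX1 if it is high.

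Support in patient tumors rests on transcripts, and this scoring is unbenchmarked, so measure the protein overlap in each eye.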